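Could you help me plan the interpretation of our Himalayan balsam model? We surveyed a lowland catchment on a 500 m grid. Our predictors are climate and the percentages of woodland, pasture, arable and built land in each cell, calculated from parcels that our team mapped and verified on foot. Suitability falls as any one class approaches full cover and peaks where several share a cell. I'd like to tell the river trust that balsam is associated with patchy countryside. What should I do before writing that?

You can go ahead with the ordinary interpretation. Falling responses across all classes are suspect when the predictors are consensus scores, because conflicts among the contributing maps can imitate a mixed landscape. Your percentages come from parcels verified on the ground. A cell with no dominant class really contains several land uses, so screening for disagreement would add nothing.

Start by evaluating the model with spatially blocked cross-validation, since neighbouring cells are unlikely to be independent. Confirm that survey effort was comparable in uniform and mixed cells.

Next, plot predictions for combinations of cover that actually occur. The percentages constrain one another, so changing one while fixing the rest can describe an impossible cell. If you want a single measure of mixture, calculate Shannon diversity, H = −Σ p ln(p), using each class's proportion as p. With your data it measures real variety in cover.

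If the pattern holds, tell the trust that balsam is associated with mixed land use at the 500 m scale. Your parcel boundaries also let you test edge length directly.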